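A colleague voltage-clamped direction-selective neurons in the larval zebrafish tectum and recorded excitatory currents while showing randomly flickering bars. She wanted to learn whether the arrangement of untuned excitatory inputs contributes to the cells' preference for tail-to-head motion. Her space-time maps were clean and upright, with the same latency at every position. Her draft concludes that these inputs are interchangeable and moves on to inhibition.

Each point in such a map sums many overlapping inputs, even under voltage clamp, which hides their individual shapes. Inputs with matching kinetics but different sizes, orientations or surrounds can generate nearly as much selectivity as timing differences, so her conclusion is premature. She should image individual terminals during bar noise at several orientations, measure each one's time course, half-maximum width, long axis and flanks, and regress these against position along the preferred axis. Because these mechanisms rest on modeling, she should check whether the summed inputs predict separate motion recordings.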